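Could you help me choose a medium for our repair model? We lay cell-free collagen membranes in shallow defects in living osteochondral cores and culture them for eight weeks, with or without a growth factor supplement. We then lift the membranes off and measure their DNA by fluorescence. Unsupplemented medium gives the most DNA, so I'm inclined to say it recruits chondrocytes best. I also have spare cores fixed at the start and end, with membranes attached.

Section the spare cores vertically, and score articular erosion and membrane cells together, blind. A crumbling surface appears to release chondrocytes, so extra DNA could reflect tissue breakdown. Grade from 0 for smooth to 3 for complete surface loss, using the starting cores as your baseline. Compare counts per core overall and at similar grades, although that matching is unvalidated. More cells with more erosion suggests release, while more cells without extra erosion better supports recruitment. Without overlapping grades, you cannot distinguish them. Experience elsewhere is mixed, so check this in several donors before choosing.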